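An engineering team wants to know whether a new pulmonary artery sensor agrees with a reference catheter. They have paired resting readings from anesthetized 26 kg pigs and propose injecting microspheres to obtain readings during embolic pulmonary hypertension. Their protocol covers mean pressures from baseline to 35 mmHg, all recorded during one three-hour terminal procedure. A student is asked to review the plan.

**Question 1. What is the usual approach, and where does it fall short?**

The usual approach is to inject microspheres in increments until pressure reaches the desired level. Its weakness is that beads block peripheral vessels and seldom leave severe hypertension weeks later. Investigators who need lasting plugs in the large arteries, with a mean pressure around 50 mmHg, should instead deliver 15 cm silk strands over three weekly sessions.

**Question 2. Does that weakness affect this team?**

It does not. The protocol requires at most 35 mmHg during a single procedure, and beads can readily produce that acute rise. Nothing depends on the pressure a month later. The location of the blockage is also unimportant, since both instruments measure the same upstream pressure. Staged silk embolization would add anesthetics and weeks of illness without improving the comparison. The student should endorse the microspheres.

**Question 3. How should the experiment be carried out?**

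First, stabilize anesthesia and ventilation, and begin monitoring systemic pressure and cardiac output. Zero the reference transducer at heart level, check its trace for damping, and position the catheter tip beside the sensor. Synchronize the recordings and collect a fresh baseline.

Next, inject a small aliquot of well-mixed beads. Wait for a plateau, then record both devices over the same beats at end expiration. Repeat in rises of a few mmHg until the range is covered. Stop injecting if output falls or systemic hypotension develops, because even beads can provoke acute right ventricular failure. Euthanize the animal while it is still anesthetized.

Finally, subtract the reference value from the sensor value for each pair, and plot that difference against the pair's average. Estimate bias and limits of agreement, allowing for repeated readings within each pig. The result describes short-term accuracy over the tested range.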